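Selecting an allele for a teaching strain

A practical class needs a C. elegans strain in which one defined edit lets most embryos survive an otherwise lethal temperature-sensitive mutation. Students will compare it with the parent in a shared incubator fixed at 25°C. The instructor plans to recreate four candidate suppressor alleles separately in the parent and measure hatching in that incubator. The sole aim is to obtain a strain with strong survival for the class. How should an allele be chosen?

Choose directly from hatching at 25°C. Grow each edited line beside the parent in the class incubator, check the temperature at the plates, and divide the number of hatched larvae by the number of eggs laid. Look for high survival that is consistent across plates.

More would be needed if the purpose were to identify the gene responsible for rescue in a screen isolate. A true suppressor can perform very poorly when recreated and tested at the customary restrictive temperature. Gene identification therefore calls for a comparison with the parent at a slightly milder temperature, and for reversion in the isolate before a candidate is dismissed.

Here, however, the requirement is strong survival from one edit at one fixed temperature, and the planned assay measures precisely that. Showing that a weak allele works in cooler conditions, or is necessary in its original isolate, would not make the edited strain useful to the class. Set the weak lines aside without declaring their alleles false suppressors, and adopt the line with the best reliable survival, provided most of its embryos hatch.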